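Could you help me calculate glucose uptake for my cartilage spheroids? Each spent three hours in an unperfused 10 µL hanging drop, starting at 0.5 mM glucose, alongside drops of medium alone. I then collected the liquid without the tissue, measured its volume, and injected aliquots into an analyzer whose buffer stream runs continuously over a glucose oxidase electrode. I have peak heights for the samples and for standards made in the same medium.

An oxidase electrode reports glucose through the hydrogen peroxide its enzyme generates. When the sensor sits inside a few microliters of motionless liquid, that product can build up and make glucose look too high. Such recordings need an enzyme-free control electrode and sometimes a kinetic model.

Your enzyme, however, is in the analyzer. It never touched the incubating drops, and the buffer stream sweeps its product away. You can use your standard curve as usual.

1. Fit baseline-subtracted peak height against standard concentration, and check that the samples lie within the linear range.
2. Convert each peak to concentration, allowing for any dilution.
3. Multiply by the whole drop's final volume to get the glucose remaining. Working in amounts handles evaporation, and mM times µL gives nmol.
4. Subtract each spheroid drop's amount from the mean amount in the medium-only drops.
5. Divide by three hours, and report the mean and spread across spheroids.

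The result is average uptake over the incubation. If much of the glucose was used, the initial rate was probably higher.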